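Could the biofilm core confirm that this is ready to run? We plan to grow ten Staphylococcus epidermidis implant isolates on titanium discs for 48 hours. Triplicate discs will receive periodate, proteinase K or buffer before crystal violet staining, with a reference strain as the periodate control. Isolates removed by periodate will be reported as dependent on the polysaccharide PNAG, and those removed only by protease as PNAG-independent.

Your last category treats surviving a reagent as evidence of not needing its target. That inference breaks down whenever a reagent can leave its target mechanically sound, as when it alters the links of a chain without parting them.

In microtiter wells, periodate can fail to detach PNAG-dependent biofilms, probably for that reason, even while it removes the reference. On titanium we can only suspect the same, and plate results themselves differ between labs, some of which see no resistance. If it does happen, your report will undercount PNAG dependence, because isolates needing both PNAG and protein will land in the independent group.

Please add a direct test before booking. Give another set of discs dispersin B, a PNAG-cleaving enzyme, starting from the plate conditions of 20 µg/ml for 30 minutes at 30°C, with a buffer control. Send cells for an anti-PNAG blot too. Blot-positive biofilms that resist periodate but yield to dispersin B would confirm the problem on titanium. Report any that both enzymes remove as mixed, whatever periodate does.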